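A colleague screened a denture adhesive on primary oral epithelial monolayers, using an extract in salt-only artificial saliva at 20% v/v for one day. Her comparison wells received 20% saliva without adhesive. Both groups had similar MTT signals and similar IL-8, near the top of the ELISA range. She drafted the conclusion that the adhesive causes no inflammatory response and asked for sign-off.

Most people would start, as she did, with a matched blank and a viability check. Matching is necessary, but it cannot show whether the blank has already stimulated the cells. At 20%, saliva salts can multiply IL-8 tenfold or more without harming viability, which could hide an adhesive effect. That figure is only a rough warning, and without medium-only wells her own background is unknown.

Before sign-off, she should reassay the supernatants neat, 1:5 and 1:25 to exclude assay saturation. More importantly, she should compare 1, 2.5, 5, 10 and 20% blank saliva with medium, adopting the highest level whose ratio to medium falls inside limits preset from control variation. Failing that, she can extract in medium or qualify full-thickness tissue, whose IL-8 appears less responsive to saliva.

The repeat should use one saliva level throughout and report concentrations, blank/medium and extract/blank. Any stronger extract needs chemical analysis. A negative finding becomes credible once a known inflammatory stimulus responds clearly in that vehicle and other donors agree.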